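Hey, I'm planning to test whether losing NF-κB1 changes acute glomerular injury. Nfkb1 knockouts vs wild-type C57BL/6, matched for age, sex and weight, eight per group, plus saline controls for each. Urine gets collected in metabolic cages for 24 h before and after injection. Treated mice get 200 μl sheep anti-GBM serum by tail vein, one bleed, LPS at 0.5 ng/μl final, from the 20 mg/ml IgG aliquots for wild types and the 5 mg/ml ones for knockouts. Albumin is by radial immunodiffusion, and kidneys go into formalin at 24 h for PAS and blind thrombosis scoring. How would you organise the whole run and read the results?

Let's start with what each mouse receives. In 200 μl, wild types get 4 mg of IgG and knockouts get 1 mg, while both get 100 ng of LPS. Using one bleed matches antibody specificity, but we still have a fourfold dose difference that tracks genotype exactly. Glomerular injury depends strongly on antibody dose, so knockouts would probably look protected even if NF-κB1 did nothing. Saline controls cannot reveal this.

What else is in the syringe? Sheep serum brings albumin, which could leak into urine and register in the immunodiffusion. With antiserum specific for mouse albumin, that should be minor, and we can check against the sheep serum. LPS also activates leukocytes and coagulation through NF-κB, so any genotype effect could reflect that priming. This dose alone should cause little injury, but we are testing the combined challenge. Saline, cages and formalin are shared and give no comparable reason for concern.

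So we fix the dose first. We prepare one pool at a concentration known to give submaximal injury, add LPS to 0.5 ng/μl after any dilution, and give both genotypes 200 μl. We acclimatise mice to the cages, collect baseline urine, inject in mixed order, collect for 24 h and fix the kidneys, freezing a piece to confirm equal sheep IgG deposition. We compare total albumin excretion and blind thrombosis scores against each genotype's saline controls. At equal doses, less injury in knockouts suggests NF-κB1 promotes damage, and more suggests it protects. As currently planned, apparent protection would be uninterpretable.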